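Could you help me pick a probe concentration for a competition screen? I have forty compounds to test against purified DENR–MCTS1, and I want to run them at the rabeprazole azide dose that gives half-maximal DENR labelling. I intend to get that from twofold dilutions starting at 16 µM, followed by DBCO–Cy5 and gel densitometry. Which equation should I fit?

Fix the labelling conditions first, because no equation will rescue the washed-out, broad DENR bands that unblocked complex gives.

Supply N-ethylmaleimide (NEM), at no less than 1 mM, along with the probe. Although both reagents attack cysteines, the zinc site keeps accepting rabeprazole azide. You get a bolder, crisper DENR band with less on MCTS1, though I can't give you a fold change because the evidence is pictorial.

Spend one non-reducing gel on timing, as it's unsettled whether this beats quenching promptly. At 2 µM probe, add NEM ahead of it, with it, right after labelling or never, and pair each with a dye-only sample. Use 10 minutes of labelling at room temperature and a 2-hour click with 1 µM DBCO–Cy5. Keep NEM early if DENR is stronger and cleaner that way, and otherwise quench.

Then run your dilutions, subtract the dye background, and fit F = Fmax × c / (C50 + c), where c is probe concentration, checking that the signal plateaus. Screen at the fitted C50, with the same protein concentration, NEM schedule and incubation time.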